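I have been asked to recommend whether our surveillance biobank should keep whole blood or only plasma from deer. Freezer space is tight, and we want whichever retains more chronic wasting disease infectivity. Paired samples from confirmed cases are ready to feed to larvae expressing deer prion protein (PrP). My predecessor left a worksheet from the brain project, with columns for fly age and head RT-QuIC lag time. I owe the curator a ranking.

Above all, I must score the living flies for climbing and survival. That worksheet suits brain, which generates seeding in them. Infected blood and plasma make them slow down and die early without detectable seeding, so I would be ranking two sets of blanks and might declare both materials worthless.

Each fraction needs its own uninfected counterpart, with identical anticoagulant and freezer history. I will add buffer controls and run everything in non-PrP flies with the same driver too.

For each condition I will follow three vials of 15 age-matched, mated females. After tapping down, I will count the top and bottom zones at a fixed time, compute (N + top − bottom)/(2N) for the N flies, and fit each vial's slope against age. A fraction counts as presumptively active if it significantly steepens decline against its counterpart in PrP flies alone. Log-rank survival comparisons can back that up.

Only then can I compare fractions within donors. This assay has little validation, so my ranking stays provisional until I check it on blinded samples from independently confirmed animals.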